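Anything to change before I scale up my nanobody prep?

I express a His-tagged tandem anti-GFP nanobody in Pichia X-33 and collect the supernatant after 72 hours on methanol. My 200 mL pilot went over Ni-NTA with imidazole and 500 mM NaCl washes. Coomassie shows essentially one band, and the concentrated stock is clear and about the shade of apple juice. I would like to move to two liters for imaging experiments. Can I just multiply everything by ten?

Best answer: A single band in an apple-colored stock arises because Pichia secretes few proteins of its own but, especially on methanol, produces a yellow pigment that sticks to yours. It rides through the column on the nanobody, and Coomassie tells you nothing about it. Even 1 M NaCl will not dislodge it.

Before scaling up, add a wash with lauryldimethylamine N-oxide (LDAO). Get that particular detergent, since Triton X-100 is ineffective and Empigen helps only a little. Avoid activated carbon, which can take most of your protein and still leave color.

Make a base buffer of 20 mM Tris, 150 mM NaCl, pH 8.0, and use a gravity column.

1. Dialyze the supernatant against PBS so that it binds efficiently, and load the Ni-NTA.
2. Remove weakly bound proteins with 20 column volumes (CV) of base buffer plus 20 mM imidazole.
3. Release the pigment with 20 CV of base buffer plus 1% LDAO. Save this fraction.
4. Flush out the detergent with 30 CV of base buffer.
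5. Collect the nanobody in base buffer plus 300 mM imidazole.

Do this first on two small portions, omitting LDAO from one. Bring the eluates to the same protein concentration and take full spectra, blanked on elution buffer. Pigment appears as a broad hump around 400 nm. You are aiming for a colorless sample with no detectable signal from 350 to 500 nm.

Expect little protein loss, but experience covers only a few related nanobody fusions, so run the saved wash on a gel and compare GFP binding between the eluates. If binding suffers, try 0.1–0.5% LDAO and scan again, as those levels may not clear the color.

Whether the pigment would disturb your imaging is unknown. Nor is the rinse guaranteed to remove every trace of LDAO, so measure what remains if your samples are sensitive to detergent.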